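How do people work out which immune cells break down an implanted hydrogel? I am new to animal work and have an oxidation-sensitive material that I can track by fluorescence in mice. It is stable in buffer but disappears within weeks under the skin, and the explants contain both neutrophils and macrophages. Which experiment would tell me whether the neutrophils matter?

Most people would give a depleting antibody and dismiss neutrophils if degradation continued. However, some still reach the implant, and they may make enough oxidant to keep it degrading normally.

Disable the function by comparing gp91phox-deficient mice with controls matched for sex and background. Then ablate cells by irradiation, transplant stem cells, and examine explants during any plateau and when signal starts falling. Blocked degradation in the mutants, plus breakdown as neutrophils reappear, supports a key neutrophil role. Other phagocytes are affected too, so specificity requires neutrophil-restricted deletion or rescue with normal neutrophils.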